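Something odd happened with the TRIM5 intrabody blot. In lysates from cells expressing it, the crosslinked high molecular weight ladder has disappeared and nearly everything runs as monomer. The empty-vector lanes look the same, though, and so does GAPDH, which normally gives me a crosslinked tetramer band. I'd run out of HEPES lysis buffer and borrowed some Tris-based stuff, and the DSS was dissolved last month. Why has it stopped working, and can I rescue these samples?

The Tris is the likeliest culprit. Its primary amine consumes DSS, which is why it's used as the quench. Month-old DSS may also have hydrolysed, since DMSO absorbs water. Losing the GAPDH tetramer and the empty-vector ladder shows that crosslinking failed, so this blot says nothing about your intrabody.

Rescue depends on what you have left:

- Samples already in SDS loading buffer can't be rescued, because the complexes have dissociated. They're still useful for checking expression.
- Native lysate is worth trying. Exchange it into HEPES or PBS with your usual detergent, using two passes through a spin desalting column, then add fresh DSS. Weak assemblies may have fallen apart, so confirm any result with fresh lysate.
- Frozen cell pellets are the best option, as you can simply lyse them in the right buffer.

For the repeat, use HEPES or PBS at pH 7.4 to 8. Warm the DSS vial before opening and dissolve it in dry DMSO just before use. Use your usual concentration, or try 0.5, 1 and 2 mM for 30 minutes at room temperature, then quench with 50 mM Tris for 15 minutes.

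Test on empty-vector lysate first, including a lane without DSS, and look for the GAPDH tetramer. If it's still missing with fresh solution in amine-free buffer, replace the DSS powder.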